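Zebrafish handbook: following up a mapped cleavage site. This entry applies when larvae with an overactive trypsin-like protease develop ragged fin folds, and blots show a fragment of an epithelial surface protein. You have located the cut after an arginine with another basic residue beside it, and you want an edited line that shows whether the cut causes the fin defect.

1. Edit only the arginine preceding the cut (P1), preferably to glutamine, which is uncharged and similarly bulky. Changing its neighbor as a precaution can add little resistance and produce a null-like fish.

2. Discard variants that fail in cells, but keep testing those that pass. Defective proteins can express, localize and dimerize normally.

3. Blot edited larvae with the protease overactive, because culture can hide cutting. Revisit the neighbor only if substantial cleavage persists.

4. Above all, raise otherwise normal homozygotes alongside wild types and both knockouts, recording survival, histology and dye entry. Fish resembling the substrate knockout cannot test rescue. Fish resembling the protease knockout suggest that ordinary cleavage is needed.

5. Score fins before the edit causes its own defects, which would mask rescue.

6. If fins stay ragged, check substrate abundance and remove the protease. Recovery with no further drop in cleavage implicates another protease action.

This guidance derives from one mouse protein, so rely on steps 3 and 4 to confirm it in fish.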